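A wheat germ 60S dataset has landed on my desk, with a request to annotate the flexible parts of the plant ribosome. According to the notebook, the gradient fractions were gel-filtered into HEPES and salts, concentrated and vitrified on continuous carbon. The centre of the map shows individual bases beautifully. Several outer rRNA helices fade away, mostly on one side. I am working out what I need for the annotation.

I cannot call those helices flexible yet. Gel filtration removed the sucrose, and one-sided loss could mean damage at an interface, however good the centre looks. I will request subunits concentrated in 12% sucrose and diluted to 1.2% just before vitrification. Then I will compare both maps near 6 Å with matched particle counts. Helices that reappear were probably casualties of preparation. Support for these amounts is slim and comes from human material, so I will also try a higher level before annotating whatever stays weak.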